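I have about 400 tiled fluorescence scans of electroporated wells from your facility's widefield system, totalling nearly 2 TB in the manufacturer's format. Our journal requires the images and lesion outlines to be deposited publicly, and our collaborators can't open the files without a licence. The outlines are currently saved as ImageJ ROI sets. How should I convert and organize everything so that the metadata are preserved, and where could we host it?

I'd convert the scans to pyramidal OME-TIFF and deposit them in EMBL-EBI's BioImage Archive, which is free and takes datasets this large. Your collaborators can open them in QuPath or Fiji, which may already read your originals through Bio-Formats.

1. Contact the archive now about the size, transfer method and reviewer access. Keep the originals untouched, and allow at least 4 TB of additional working space.
2. Convert one scan using bioformats2raw followed by raw2ometiff, with lossless compression. If you drew outlines on stitched images, convert those exact versions, since restitching can shift coordinates.
3. Check pixel size, bit depth, channels, objective and exposures against the original, then batch the rest. Export the manufacturer's metadata as text or XML too, because some fields won't transfer.
4. Keep each ROI set and use a Fiji macro to export a matching label mask. Overlay several as a check, especially if you outlined cropped or downsampled copies.
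5. Use one folder per experiment and a shared filename stem for each image, mask and ROI set.
6. Add a README and a CSV linking each scan to its well, cells, stain, pulse settings and replicate, following the REMBI guidelines.
7. Upload with checksums, allowing several days, and cite the accession number.

Choose OME-Zarr instead if collaborators need to browse remotely. Zenodo suits the scripts, but its standard 50 GB limit rules out the scans.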